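Can having more of a protein make it harder to study? In mice, deleting part of a transcription factor can raise its abundance, possibly by releasing feedback on its own gene. The surplus seems to make up for some lost function, so the deletion looks milder than it is.

Pharmacologists meet something similar with P2Y1, a receptor that is partly active without stimulation. When plentiful, it recruits so much of its partner, arrestin, that adding an activating drug changes little. In both cases, quantity narrows the contrast being measured.

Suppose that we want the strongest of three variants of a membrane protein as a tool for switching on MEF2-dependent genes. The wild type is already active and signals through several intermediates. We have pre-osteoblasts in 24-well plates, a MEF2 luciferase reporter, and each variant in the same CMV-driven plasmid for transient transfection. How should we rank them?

Here too, proteins will be judged at far above their natural level, where a weak one may achieve by numbers what a strong one achieves by potency. Accumulating protein corresponds to the surplus factor, and the reporter to the arrestin response with little room to rise. The candidates could tie, and we might discard the best. Unlike the mouse case, all are in excess, so matching their levels won't suffice.

In pre-osteoblasts, variants about threefold apart can converge by 24 hours, probably through saturation, even when signalling is indirect. Transfect 100 ng each of variant and reporter plasmid per well, and lyse about 9 hours after adding the mix. That starting time rests on limited evidence, so also titrate at 24 hours, doubling from about 6 ng with total DNA constant. Rank the variants where all exceed a neutral plasmid control and still respond to more DNA or time.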